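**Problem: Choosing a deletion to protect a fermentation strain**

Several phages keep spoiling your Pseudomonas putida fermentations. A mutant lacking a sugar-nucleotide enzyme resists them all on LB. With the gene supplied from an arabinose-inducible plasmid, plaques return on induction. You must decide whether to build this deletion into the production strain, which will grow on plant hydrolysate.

Most people would first accept the induced plaques as confirmation and order the deletion. However, arabinose alone can restore infection in some sugar-metabolism mutants. If that happened here, the gene remains unconfirmed, and sugars in the hydrolysate could undo the protection. Pathway maps and bulk polysaccharide assays cannot exclude this, because the route may be unknown and traces of receptor may suffice.

**Remedy**

1. Spot dilutions of every phage on the wild type, empty-vector mutant and complemented mutant, with and without arabinose.
2. Divide each titer by the wild-type titer on the same medium.
3. Read the empty-vector mutant on arabinose first. If it stays resistant, credit the gene. If it is partly rescued, credit only the additional gain. If it matches the complemented strain, repeat with the native promoter.
4. Challenge the plain mutant on hydrolysate and on its individual sugars, including galactose.

Choose the deletion only if resistance holds on the real feed. Sugar rescue is known from limited qualitative evidence, so only these plates will show whether it affects your strain.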